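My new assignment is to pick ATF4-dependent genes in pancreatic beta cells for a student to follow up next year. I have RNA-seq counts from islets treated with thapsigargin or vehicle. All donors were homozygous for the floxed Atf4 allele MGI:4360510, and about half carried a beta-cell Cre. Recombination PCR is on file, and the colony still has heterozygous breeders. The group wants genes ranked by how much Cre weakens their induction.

This ranking only means something if the Cre-negative islets could make ATF4, and I doubt that they could. The allele has been described as null without Cre, because the cassette breaks the splice donor following exon 1. If so, real targets will differ little between my groups, and I would hand the student mostly noise and side effects of Cre. The PCR only proves that DNA was excised.

Support for the defect comes from a single colony, with no protein data from islets, so I need to settle it here before ranking anything.

1. I will ask the supplier about Cre-free homozygotes and search other users' methods for problems.
2. I will have the insertions sequenced and align them with normal Atf4, checking every nearby splice site, whether or not the exon is coding.
3. We will intercross our heterozygotes without Cre, compare the weaned homozygote share with 25%, and record survival, weight and eye size.
4. Most importantly, we will expose islets from several wild-type and homozygous littermates to thapsigargin and blot for ATF4. Using background-subtracted, loading-normalized signals, I will calculate induced homozygote divided by induced wild type, and weigh any deficit against the scatter among wild types.
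5. I will confirm ER stress through PERK phosphorylation, which lies upstream of ATF4, measure targets such as Asns and Trib3, and test the suspect junction by RT-PCR.

If even the wild types lack a band, the assay needs work. If the ratio is close to one, the animals are normal and Cre removes the protein, I can rank as requested. A middling ratio means repeating the experiment with wild types included. A ratio close to zero means that these counts cannot supply the list. We could then compare homozygotes with wild-type littermates as a whole-body knockout, but beta-cell-specific claims would need targeted knockdown or another validated allele.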